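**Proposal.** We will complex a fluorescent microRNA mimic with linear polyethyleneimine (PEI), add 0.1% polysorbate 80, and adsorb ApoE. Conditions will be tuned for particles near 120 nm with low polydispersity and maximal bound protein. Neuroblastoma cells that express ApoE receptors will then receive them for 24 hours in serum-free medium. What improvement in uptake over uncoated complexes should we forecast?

**Review.** Many readers will worry about serum proteins displacing the coat, but your medium contains no serum.

My concern is that everything being optimised describes the carrier before it starts work. A treatment can improve such descriptions while failing a more demanding requirement, so forecasts built on them run high. Protein chemists meet this when a little soap-like additive flattens the light-scattering trace of a thawed sample. The clumps have merely stopped growing, and almost no protein has been saved.

Your tidy size distribution and heavy coat are the flat trace, and RNA inside cells is the protein saved. You might promise a large gain, obtain a loss, and blame the receptors.

In siRNA polyplexes made with branched PEI, polysorbate precoating cuts uptake by over 90%, although size and charge look normal and ApoE binding rises. The complexes may disintegrate in medium, but this is not established. Your polymer, cargo and cells differ, so I suspect a similar collapse without being certain. Testing polysorbate without ApoE against untreated complexes and free RNA should reveal it.

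Please rewrite the aim around direct coating. Add ApoE at 12.5 µg/mL for one hour at room temperature, then titrate against uptake, with external fluorescence quenched by trypan blue. Tentatively forecast a gain of around 15% for PEI. If you need more, try a polymer with hydrophobic subunits, which can retain ApoE without surfactant.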